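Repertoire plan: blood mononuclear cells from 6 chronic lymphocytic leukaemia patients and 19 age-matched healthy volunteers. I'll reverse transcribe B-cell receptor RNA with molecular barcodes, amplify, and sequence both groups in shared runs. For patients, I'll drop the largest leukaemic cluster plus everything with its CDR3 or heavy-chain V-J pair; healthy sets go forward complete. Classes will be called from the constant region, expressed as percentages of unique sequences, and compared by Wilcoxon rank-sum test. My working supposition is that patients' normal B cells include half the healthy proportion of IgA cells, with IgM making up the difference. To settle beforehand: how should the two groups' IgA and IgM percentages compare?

Barcodes collapse PCR copies, and counting unique sequences limits the influence of cells rich in receptor RNA. The constant region gives the class, while the V-J pair is fixed before switching. Dropping the leukaemic CDR3 and V-J pair removes the clone and its variants, along with any normal cells using that pair.

Could filtering only the patients shift their class percentages? There are roughly 300 possible V-J pairs, so one usually holds under 1% of a normal repertoire, and a common one several percent. Classes differ only modestly in usage. Even removing 5% of sequences with double the usual IgA share would take an illustrative 20% IgA to about 19%, nowhere near 10%. The filter can neither create nor hide a halving.

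Patients should therefore show about half the healthy IgA percentage, with IgM higher by the same number of percentage points and other classes essentially unchanged. With 6 against 19, the rank-sum test should detect the IgA drop unless donors vary widely. The proportionally smaller IgM rise may be less clear.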